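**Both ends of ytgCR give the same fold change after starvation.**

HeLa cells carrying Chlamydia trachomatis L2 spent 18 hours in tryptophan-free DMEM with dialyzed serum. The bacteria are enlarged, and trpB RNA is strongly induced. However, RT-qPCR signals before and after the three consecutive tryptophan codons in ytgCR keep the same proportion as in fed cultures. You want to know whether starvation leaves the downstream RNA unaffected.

The treatment may be too mild. Medium withdrawal can induce trpRBA about 100-fold and cause persistence without ytgCR polarity, so your markers cannot validate this negative.

Repeat with 120 µM indolmycin in tryptophan-free medium from 8 to 28 hours after infection, alongside vehicle and replete controls. Confirm with titrated interferon-gamma. Require ytgD:ytgA to fall below its replete value before interpreting an unchanged 2^(Ct5′ − Ct3′). Evidence for this treatment difference is limited, so compare the arms directly. Meanwhile, report only that medium-only limitation produced no detectable polarity.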